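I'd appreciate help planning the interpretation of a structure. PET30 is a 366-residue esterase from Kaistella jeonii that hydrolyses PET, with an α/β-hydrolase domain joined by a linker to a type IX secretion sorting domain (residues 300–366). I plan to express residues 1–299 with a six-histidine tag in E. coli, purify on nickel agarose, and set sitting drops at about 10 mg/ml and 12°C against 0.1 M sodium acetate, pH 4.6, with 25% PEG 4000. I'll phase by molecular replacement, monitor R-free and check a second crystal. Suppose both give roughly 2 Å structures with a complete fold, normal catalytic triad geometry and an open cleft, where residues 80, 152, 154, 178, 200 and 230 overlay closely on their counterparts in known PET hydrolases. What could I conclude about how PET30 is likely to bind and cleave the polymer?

Your construct lacks residues 300–366, so the first question is whether it represents the working enzyme. The omission would matter if that segment completed the fold or formed part of the active site. However, type IX sorting domains are separately folded export signals, often removed during secretion, and a complete hydrolase fold with a normal triad and open cleft in both crystals gives no sign that anything catalytic is missing.

The overlay is therefore informative. Since PET30 already hydrolyses PET, matching cleft residues are good grounds for assigning them the roles of their counterparts, although the exact polymer pose remains an inference without a bound ligand.

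You could conclude that PET30 very probably binds and cleaves PET as known PET hydrolases do. A short chain segment would lie in the surface cleft, with a terephthalate ring held by aromatic and hydrophobic contacts. The serine, activated by histidine and aspartate, would attack the ester carbonyl while backbone amides stabilise the oxyanion. Water would then hydrolyse the acyl-enzyme and regenerate the catalyst.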